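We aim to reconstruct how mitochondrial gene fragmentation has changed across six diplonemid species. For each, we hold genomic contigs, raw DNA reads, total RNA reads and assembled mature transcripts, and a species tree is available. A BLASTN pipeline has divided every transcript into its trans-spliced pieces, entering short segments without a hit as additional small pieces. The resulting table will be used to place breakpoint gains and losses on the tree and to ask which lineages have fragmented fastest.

The table must be corrected before any gains are inferred. Dense A-to-I and C-to-U editing near module ends can terminate BLASTN matches early, even with small search words. Counting the remainder as a module adds a false breakpoint, so a heavily edited lineage would appear to fragment faster. We will test every segment against its two neighbours first.

1. We will retrieve the genomic sequence just beyond the upstream hit and just ahead of the downstream hit, oriented like the transcript, taking somewhat more than the segment length.
2. We will recode G as A and T as C in both genome and transcript, then continue each hit without gaps. One neighbour or both may supply the segment.
3. We will restore the bases and require differences to be genomic A opposite cDNA G or genomic C opposite cDNA T. At equal base frequencies, L recoded bases match a given position by chance with probability 0.5^L, so very short fits will remain uncertain.
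4. We will consider remaining junctional T runs as appended uridines, which can reach about 50 nucleotides.
5. Where extensions fit, we will enlarge the existing modules and delete the extra entry. Editing clusters and appended uridines will be recorded separately, and ambiguous boundaries flagged.
6. We will remap RNA reads with a reduced-alphabet aligner, exclude genomic variants using DNA reads, and seek precursors linking each segment to its module body and unprocessed flank. Editing should generally improve protein similarity to homologues. Decisive inosines can be confirmed by glyoxal treatment, RNase T1 cleavage and primer extension.
7. We will search unexplained segments against all contigs and raw DNA reads with the same tolerance. Real mini-modules and unsampled chromosomes remain possible, so segments without a source will stay unassigned.

Evidence for such false modules comes from one species, so each gap will be judged individually, with relatives serving only as guides. We will then map supported breakpoints onto the tree, scoring unresolved ones as missing data.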